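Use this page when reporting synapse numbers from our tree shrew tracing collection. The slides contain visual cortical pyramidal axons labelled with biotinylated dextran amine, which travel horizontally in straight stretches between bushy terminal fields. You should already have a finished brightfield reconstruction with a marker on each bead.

1. Total the beads in terminal fields and straight stretches separately. In cat visual cortex, about half of those on straight stretches are nonsynaptic, holding mitochondria without vesicles.
2. Provisionally multiply field totals by 1 and stretch totals by 0.55, because raw counts could almost double the synapses between fields.
3. Replace both multipliers before publishing, since they are thinly supported and come from another species and label. Examine beads of all counted sizes from each compartment by serial electron microscopy, and divide the synaptic beads by all beads examined.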